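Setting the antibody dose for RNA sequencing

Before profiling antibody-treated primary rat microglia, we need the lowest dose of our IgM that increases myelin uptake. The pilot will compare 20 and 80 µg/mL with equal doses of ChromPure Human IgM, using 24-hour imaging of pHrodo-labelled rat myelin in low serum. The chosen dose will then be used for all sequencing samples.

The pilot's fluorescence comes from ingested myelin reaching acidic compartments. This control IgM dims the basal signal, so an ineffective dose can look effective beside it.

1. Include vehicle with cells and myelin alongside both IgMs on every plate, to establish basal uptake.
2. Calculate background-subtracted antibody/vehicle, antibody/control and control/vehicle ratios in at least three independent experiments, using their logarithms for confidence intervals. These show stimulation, specificity and baseline shift, respectively.
3. Sequence at the lowest dose whose first two ratios both have intervals above 1.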